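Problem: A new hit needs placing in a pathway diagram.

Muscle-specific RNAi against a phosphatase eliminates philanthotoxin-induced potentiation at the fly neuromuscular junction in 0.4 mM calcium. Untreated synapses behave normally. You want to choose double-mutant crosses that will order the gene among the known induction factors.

Action: Postpone the crosses, because the gene may not belong among those factors. Potentiation can be wholly absent in low calcium yet present at physiological calcium, even with muscle-only RNAi and normal basal release. Voltage-clamp treated and untreated muscles of both genotypes at 1.5 mM, leaving magnesium unchanged. Check whether quantal content (mean evoked over mean miniature amplitude) rises. Also apply toxin at 0.4 mM and record immediately after switching to 1.5 mM. Full compensation points to calcium-sensitive expression. Persistent failure, with controls compensating, establishes a requirement but leaves the stage unresolved.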